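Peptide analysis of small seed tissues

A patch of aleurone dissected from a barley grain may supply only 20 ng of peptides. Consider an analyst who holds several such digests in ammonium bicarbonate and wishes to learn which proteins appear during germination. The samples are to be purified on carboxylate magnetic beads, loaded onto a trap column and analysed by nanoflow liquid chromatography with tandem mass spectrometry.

At this scale, purification needs a carrier, because peptides are otherwise lost, probably by adsorption. Mixed-length polyethylene glycol (PEG) at 0.01–0.1% can give more identifications and signal than the digest would have yielded unprocessed. Hydrophobic peptides benefit most.

SDS is unsuitable because its acceptable concentration depends on sample size. A 250 ng digest tolerates 5%, while a 10 ng digest loses some three quarters of its identifications at 1%.

The carrier stock contains PEG 200, 400, 600, 3000, 4000 and 8000 in equal shares, totalling 2% in water. A 14.25 µL digest receives 0.75 µL stock, followed by 300 µg beads in 6 µL. Peptides are bound at 95% acetonitrile, washed twice in neat acetonitrile and released with two 54 µL portions of 2% acetonitrile. The eluate is centrifuged, concentrated and acidified, with PEG 20,000 included at 0.001%.

The optimum is not firmly established. Analysts should test 0, 0.01 and 0.1% in triplicate against clean, unprocessed digest. Raising PEG to 1% can reduce identifications, and no gain should be expected with 10 µg of peptides.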